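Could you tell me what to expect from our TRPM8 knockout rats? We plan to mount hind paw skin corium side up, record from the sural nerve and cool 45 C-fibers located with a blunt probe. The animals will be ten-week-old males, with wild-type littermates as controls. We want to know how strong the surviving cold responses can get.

You are asking about the extreme of a population from a few dozen of its members. Small samples describe the typical well, but they often lack the exceptional: 45 draws miss a 2% class about four times in ten.

I would expect mostly weak responses, and possibly a falsely low ceiling. In knockout mice, probing can overlook vigorous cold fibers even when they are mechanosensitive, probably because they are so few. For rats, that is only a suspicion.

To check it, add an ice search in both genotypes. Keep the skin at 33–35°C with fast flow, and move a small cube just above it, never touching, for at least 100 filaments per group. Isolate any brisk responder, let it rewarm and apply your standard ramp. Plot these units separately, and take prevalence only from the probed sample, because ice favors strong responders.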